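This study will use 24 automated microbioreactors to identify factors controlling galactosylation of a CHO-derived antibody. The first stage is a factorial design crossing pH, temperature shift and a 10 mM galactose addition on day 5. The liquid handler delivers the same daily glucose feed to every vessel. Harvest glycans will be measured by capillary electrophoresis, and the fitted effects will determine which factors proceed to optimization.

Both galactose levels receive full glucose, a regimen under which a useful precursor can appear inert. A negligible coefficient will therefore trigger retesting before elimination. With S the usual glucose mass, each feed will supply f × S galactose and (1 − f) × S glucose, for f of 0, 0.10, 0.21, 0.42 and 0.83. Galactosylation and titer will be modeled against f, flagging glucose-depleted vessels. Because findings vary among laboratories and ratio remains confounded with dose and timing, we will compare vessels given identical galactose schedules plus full glucose.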